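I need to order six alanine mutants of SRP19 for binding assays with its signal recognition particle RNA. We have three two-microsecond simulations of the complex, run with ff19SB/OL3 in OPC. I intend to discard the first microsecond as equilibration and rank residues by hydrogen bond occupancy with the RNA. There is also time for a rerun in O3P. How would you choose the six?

First plot interface contacts and RNA tertiary contacts from time zero, and compare them with matched ff14SB/OL3 runs in SPC/E. OPC can preserve a complex for 500 ns and still disrupt its interface or RNA fold later. Your chosen window could thus give an important residue almost no occupancy. Evidence for such interface loss is narrow, so check whether it occurs here.

Start about four SPC/E replicas with matching ions, review them at 500 ns, and extend to two microseconds. In both sets, calculate occupancy as bonded frames divided by total frames in successive windows. Do this with strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) cutoffs, comparing each only with itself.

Choose residues whose side-chain contacts persist in both models while the complex is intact. Label disagreements uncertain, because SPC/E's tighter interface is not necessarily truer.

Spend the spare time on this comparison. O3P with your force fields can disorder loops, termini and metal sites within hundreds of nanoseconds, so its additional contact turnover could simply reflect damage.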